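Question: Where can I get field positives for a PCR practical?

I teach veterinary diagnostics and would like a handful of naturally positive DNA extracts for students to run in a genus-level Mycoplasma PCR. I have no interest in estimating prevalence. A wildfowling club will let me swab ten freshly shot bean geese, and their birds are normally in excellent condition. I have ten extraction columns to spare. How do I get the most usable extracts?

Best answer: Most people would start with the throat, as they would in chickens, but that could leave you without a single positive. Spend your columns on cloacal swabs. Goose mycoplasmas live mainly in the cloaca and reproductive tract, and you do not need sick or farmed birds to find them. Turn a sterile synthetic swab against the wall 1–2 cm inside the vent, then chill it in PCR-compatible preservative and freeze it that day. More than half may well amplify. The evidence is slim, so screen the extracts before class.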